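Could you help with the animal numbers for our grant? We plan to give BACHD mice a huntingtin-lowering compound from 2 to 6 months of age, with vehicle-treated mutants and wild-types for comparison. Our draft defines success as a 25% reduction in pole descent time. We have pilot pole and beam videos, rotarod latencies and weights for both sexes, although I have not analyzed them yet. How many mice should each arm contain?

Change the definition of success before calculating anything, because an effective compound could lengthen descent. Untreated BACHD mice can reach the bottom ahead of wild-types from 2 to 12 months despite rotarod impairment, and they often slide. Young N171-82Q mice can be quick too. Your draft could reward a drug that worsens control.

1. Establish the direction for your model, age and task from the pilot videos, since not every laboratory sees this pattern. Score slides, falls and slips along with time.
2. Choose beam slips or rotarod latency as the primary endpoint, and keep descent time secondary.
3. Define rescue as movement toward wild-type values.
4. For 80% power at a two-sided alpha of 0.05, use about n = 16σ²/(fΔ)² mice per group. Here σ is the pilot standard deviation of your endpoint, Δ is its genotype gap and f is the fraction you expect to rescue. Estimate these separately by sex, since pooling can inflate variance.

For example, detecting half rescue of a gap of two standard deviations requires about 16 mice per group.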